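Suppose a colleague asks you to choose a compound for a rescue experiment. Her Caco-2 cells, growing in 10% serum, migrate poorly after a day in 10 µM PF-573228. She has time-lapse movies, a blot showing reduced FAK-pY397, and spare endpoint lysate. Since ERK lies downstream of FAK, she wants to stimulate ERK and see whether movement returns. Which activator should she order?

Before she orders anything, ask whether there is an ERK deficit to rescue. In these cells, the drug can push phospho-ERK above baseline within an hour, and to roughly double by the next day, even as FAK phosphorylation and movement drop. She could spend months trying to restore a signal that is already high.

Could we just assume it rises, then? No. Laboratories get mixed results, with decreases or no change in other cells. She has to look.

Have her probe that spare lysate, then collect replicate cultures at one hour and 24 hours, with vehicle alongside each. The early sample matters because an endpoint can hide temporary suppression. For both FAK and ERK, she divides phospho by total, divides that by the matching vehicle ratio, and tests two-sided. It is pY397 that tells her the drug worked.

If ERK phosphorylation falls, a rescue covering that interval makes sense. If it is high at both times, her money is better spent on a dose series and an unrelated FAK inhibitor. Lost feedback is an attractive explanation, but it is untested, and the effect could be off-target.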